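Hide surveys are meant to establish which Onchocerca worms live under the skin of red deer. I read that skinning sorts them: one species' nodules come away with the hide, while another's mostly stay on the carcass. Even perfect identification of every hide nodule can miss the second species.

My general note is that a preparation which divides a specimen also decides what I can find in it.

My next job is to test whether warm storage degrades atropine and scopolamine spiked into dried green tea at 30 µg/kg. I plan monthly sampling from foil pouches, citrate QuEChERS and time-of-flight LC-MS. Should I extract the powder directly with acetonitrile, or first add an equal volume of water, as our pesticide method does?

The second route splits my sample in two, and whatever favours the unexamined half will escape me. The acetonitrile is my hide and the water my carcass. At pH 5 to 5.5 both alkaloids are over 99% charged, so a good share probably stays in the water. Hydration does markedly shrink their peaks in spiked tea, although extra ion suppression may contribute. A modest decline in storage could then take them below my quantification limit, and I would lose the end of the curve.

The surveyor has to search both surfaces, but I can avoid making the second layer. I'll shake 2.5 g with 20 mL of acetonitrile alone for 30 minutes, then add 1.6 g of salts. Before storage begins, I'll compare both routes using blanks spiked before and after extraction. I need raw areas, since internal standards can conceal losses. Water goes in only if those areas favour it.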